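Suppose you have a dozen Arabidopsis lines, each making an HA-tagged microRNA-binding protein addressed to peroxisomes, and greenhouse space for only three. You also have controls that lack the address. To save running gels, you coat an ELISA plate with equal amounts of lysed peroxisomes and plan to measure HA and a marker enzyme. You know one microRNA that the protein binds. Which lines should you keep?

Keep those whose peroxisomes reproducibly gain that microRNA while the controls' do not. Check that all total extracts contain it and that marker recovery matches. Why not pick the darkest wells? An HA fusion can be plentiful in the leaf and deliver well, yet leave almost no detectable protein in the organelle. Switching to an antibody against the protein may not help. To see the fusion, blot more peroxisomal protein than you use for the marker, trying several loads and reporting them. Few proteins have been examined, so test yours this way.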